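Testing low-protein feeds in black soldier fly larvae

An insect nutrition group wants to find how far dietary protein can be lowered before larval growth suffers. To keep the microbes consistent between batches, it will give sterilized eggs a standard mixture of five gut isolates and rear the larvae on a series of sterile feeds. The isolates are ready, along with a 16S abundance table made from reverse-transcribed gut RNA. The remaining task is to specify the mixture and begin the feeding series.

The protein threshold will apply to ordinary larvae only if the mixture supports them as their natural community does. The available table is a poor basis for that mixture. Bacteria are dispensed by cell number, but RNA reads also depend on rRNA per cell, which differs among taxa and growth states. They can inflate the dominant genus, understate its companions, or rank another genus first. Strains that are beneficial in one ratio can, in another, lower survival below that of germ-free larvae. The group could then blame the feed for damage done by the inoculum.

The community should therefore be settled before protein is varied.

1. Obtain a DNA survey, which is the most important change. Extract total DNA from replicate gut pools with a bead-beating soil kit and amplify a 16S region such as V3–V4.
2. Match the dominant genera to isolates from this host. Divide each member's mean relative abundance by the sum for all chosen members. Add members if this lifts the leader far beyond its surveyed range.
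3. Choose the total dose from plate counts of the natural feeding substrate.
4. Culture each strain separately, bring all to the same viable density in nutrient-free buffer, and mix volumes in the calculated shares.
5. On the standard feed, compare survival and weight with natural-community and germ-free controls, using dishes as replicates. Survival below the germ-free control signals harm, even when eggs hatch normally.
6. Culture the guts of survivors to check composition, because larvae may not correct a skewed mixture. If they perform badly, reduce the dominant strain before substituting others.

Support for this default is narrow, and laboratories report mixed results. DNA also counts dead cells and is biased by gene copy number. Begin the protein series only after confirming the mixture in the colony that will be used.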